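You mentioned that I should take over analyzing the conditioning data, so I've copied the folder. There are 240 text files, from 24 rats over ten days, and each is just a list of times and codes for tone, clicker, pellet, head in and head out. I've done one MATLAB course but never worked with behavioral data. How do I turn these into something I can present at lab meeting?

Aim for one figure showing how much the rats check the food port during each sound across the ten days. Usually one sound predicts a pellet (the CS+) and the other doesn't (the CS-), so learning appears as two lines separating.

First get the event code key, time units, cue duration and the sheet listing each rat's group and rewarded sound. Tone and clicker are often swapped for half the rats, which you can confirm by seeing which one the pellets follow.

Start with one file from day ten. Load it with readmatrix or readtable, convert times to seconds, and pair each head in with the next head out. Flag unmatched events, and close any final open visit at the session's end. For each cue, count entries and calculate the percentage of time the head was in. A visit's contribution is max(0, min(headOut, windowEnd) - max(headIn, windowStart)), which handles visits that straddle the edges. Also record latency to the first entry, using zero if the head is already in and the full window if it never enters. Do the same for an equally long baseline just before the cue. If pellets arrive during the sound, end the window before the first pellet, with a matching window for the CS-, so that you measure anticipation rather than eating.

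Check a few trials by hand, then make that code a function and loop over the files using dir. Build one table with a row per trial, holding rat, day, cue type and your measures. Confirm that every rat has ten sessions and the expected trial and pellet counts, and leave the raw files untouched.

Use groupsummary to average within each rat, day and cue, then across rats. Plot CS+, CS- and baseline by day, with standard errors based on the number of rats, and separate panels if there are groups. Add a dot plot of each rat's CS+ minus CS- score over the last two days to show who learned. Show all three measures, since a rat may express learning by entering more often, staying longer or just arriving sooner. Those figures and a slide explaining the task are plenty for lab meeting.

Later, for a combined score, reverse latency (window length minus latency) and run zscore then pca on each rat's three columns, pooling cues and days. Plot the first component's scores alongside the raw measures, signed so that higher means more approach.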